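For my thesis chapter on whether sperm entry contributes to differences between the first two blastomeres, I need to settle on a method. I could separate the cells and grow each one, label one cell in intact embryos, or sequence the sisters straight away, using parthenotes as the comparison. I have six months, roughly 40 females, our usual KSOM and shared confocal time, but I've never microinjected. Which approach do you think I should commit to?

I'd commit to separating the sisters and growing each one, provided a first-month pilot shows that split parthenotes develop. It needs no injection, and fixed samples suit shared confocal time. Order a single-step human IVF medium such as SAGE 1-Step now, because split parthenotes can largely fail in KSOM that supports both whole parthenotes and fertilized halves.

Spend about eight females on practice and that pilot, ideally F1s. Compare IVF embryos with diploid parthenotes from the same oocyte pool, activated with 10 mM strontium in calcium-free medium plus 5 µg/mL cytochalasin B. Include unsplit, zona-free controls. Your KSOM may behave differently, so test it against the IVF medium with about 25 split parthenotes in each, then use the better one for both groups.

If about half the pairs give twins, use 24 females over four runs, aiming for at least 30 pairs per group, and keep eight in reserve. Stain for SOX2, SOX17 and CDX2, count blind, and compare within-pair differences in epiblast number, allowing for total cell number and the chance imbalance of small counts. Record failed halves too, since analyzing only twins hides the most unequal pairs.

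If the pilot fails in both media, switch to labeling one blastomere in intact embryos with DiI, which avoids cytoplasmic injection but takes some micromanipulator practice. It is also better for asking about normal fate. I'd choose sequencing only with funding and analysis support, as sister differences are hard to separate from noise.

Word your conclusion carefully, because parthenotes also lack a paternal genome and are activated differently. Implicating the entry site itself would require marking the fertilization cone.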